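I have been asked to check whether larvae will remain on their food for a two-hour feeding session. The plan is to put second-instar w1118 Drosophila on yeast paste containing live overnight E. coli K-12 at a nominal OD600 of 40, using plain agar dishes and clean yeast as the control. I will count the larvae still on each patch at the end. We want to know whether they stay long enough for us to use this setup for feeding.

Could the dishes mislead me? They would with live, stationary-phase Ecc15, because these larvae rapidly leave yeast containing it on LB or apple agar but stay on plain agar. My bacterium is E. coli, though, and at this dose larvae stay on it for a few hours even on LB. There is no rapid escape for a plain plate to hide, and I only need to know about two hours on these dishes. I will use the plain agar as planned, count larvae on both foods, and take the retention at face value.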